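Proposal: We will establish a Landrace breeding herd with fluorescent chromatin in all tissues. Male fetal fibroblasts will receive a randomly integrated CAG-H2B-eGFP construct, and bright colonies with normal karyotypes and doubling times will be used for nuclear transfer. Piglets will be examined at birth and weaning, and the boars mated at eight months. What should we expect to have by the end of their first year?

Review: This label includes a working cellular protein, which will be made in quantity for life, yet the last health check comes at weaning. A surplus of such a protein can disturb the process it normally serves. If the damage builds slowly in cells that are never replaced, neither a dividing culture nor a young animal need show it.

Here the protein is a histone, and CAG supplies it abundantly. The particular outcome cannot be deduced, but it is known in pigs: normal cells and normal newborns can be followed at three to five months by hind limb lameness, tremor and ataxia, with axonal degeneration severe enough to require euthanasia. The applicants could well pass every check and have no boar left to mate. Excess fusion protein is probably responsible, although other features of the construct and its integration have not been excluded.

I recommend dropping CAG and letting the beta-actin gene set the dose. Use Cas9 to insert an internal ribosome entry site (IRES) and porcine H2B-eGFP into the ACTB 3′ untranslated region, preserving the coding sequence, stop codon and native polyadenylation signal. The donor needs homology arms of about 1 kb, with no promoter or drug marker. Clone from heterozygous colonies with even nuclear signal, without favouring the brightest, and follow gait well beyond five months before expanding the herd. With that design, expect about half the brightness, which is ample for chromosome imaging, and boars healthy enough to breed.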